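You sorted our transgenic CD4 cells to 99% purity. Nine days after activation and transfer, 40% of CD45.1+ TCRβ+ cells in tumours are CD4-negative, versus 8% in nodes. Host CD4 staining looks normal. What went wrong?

Possibly nothing. My best bet is CD4 downregulation, since normal host staining argues against digestion or antibody trouble.

1. Sustained antigen exposure can lower CD4 in tumours. These cells should retain both transgenic TCR chains and lack CD8. If so, count donors without a CD4 gate, then split by CD4. The negatives may be more cytotoxic and co-produce fewer cytokines, so measure granzymes and cytokines in all donors and in each subset.
2. Contaminating CD8 cells can expand from under 1%, especially from RAG-sufficient donors. If they're CD8β positive, add a CD8 dump to the sort and recheck purity after activation.
3. Host cells or doublets may be entering the gate. Tighten singlets, block Fc receptors and exclude myeloid cells.

One restain with CD8β, the transgenic Vα/Vβ pair, CD45.2 and CD11b, alongside an untransferred tumour, should separate these, though it won't exclude outgrowth of rare transgenic cells that already lacked CD4. If it's still unclear, sort the negatives for transgene PCR and rest some in IL-7 to see whether CD4 returns.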